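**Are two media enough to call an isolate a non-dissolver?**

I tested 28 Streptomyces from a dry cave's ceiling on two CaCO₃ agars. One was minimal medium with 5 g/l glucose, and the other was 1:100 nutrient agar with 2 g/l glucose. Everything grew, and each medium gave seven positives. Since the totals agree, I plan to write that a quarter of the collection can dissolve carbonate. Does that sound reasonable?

**Best answer**

Both of your media contain glucose, so their agreement cannot tell you what happens without it. With cave Streptomyces, sugar can help clearing on dilute nutrient agar yet inhibit it on a minimal base. You have omitted the condition that may reveal the most dissolvers, possibly twice as many or more. That expectation rests on limited evidence, so measure it instead of scaling up your count.

Mix 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g CaCO₃ and 10 g agar per litre. Leave half unsweetened as the main test, and supplement the other half with 5 g/l glucose. Put all 28 strains on both. After four weeks at 28°C, read growth and halos separately against uninoculated controls.

Strains clearing only the unsweetened agar, set against those clearing only its partner, will show which way glucose acts. Publish each medium's rate and nitrogen source, and say that "at least" the fraction positive anywhere can dissolve carbonate in culture. For the others, claim only that dissolution was undetected on those media.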